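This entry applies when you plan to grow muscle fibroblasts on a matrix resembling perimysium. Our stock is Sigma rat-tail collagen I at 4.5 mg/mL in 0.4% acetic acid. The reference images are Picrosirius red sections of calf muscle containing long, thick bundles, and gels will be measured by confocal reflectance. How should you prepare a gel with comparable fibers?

1. Dissolve 8 kDa polyethylene glycol (PEG) in PBS at about 400 mg/mL. Crowding with this size can produce perimysium-scale bundles, whereas larger PEG gives smaller fibers and plain collagen gives the finest mesh.
2. Prepare weaker and stronger stocks too. The goal is 100% fractional volume occupancy after mixing, and the estimate of 200 mg/mL assumes a 2.5 nm hydrodynamic radius.
3. Bring the collagen to 2.25 mg/mL with 2× MEM and to pH 7.5 with NaOH, so that it can assemble. Add an equal volume of PEG stock.
4. Incubate for 1 hour at 37 °C, then rinse twice in PBS to remove PEG. Setting at 4 °C may not give the same bundles, although evidence is sparse.
5. Image cell-free gels first, applying identical ridge detection to gels and muscle so that their dimensions are comparable.
6. Measure stiffness, because bundled gels can be about five times stiffer and cells may respond to that too.

Use the concentration that gives even bundles closest to the sections, once you have checked fibroblast viability.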